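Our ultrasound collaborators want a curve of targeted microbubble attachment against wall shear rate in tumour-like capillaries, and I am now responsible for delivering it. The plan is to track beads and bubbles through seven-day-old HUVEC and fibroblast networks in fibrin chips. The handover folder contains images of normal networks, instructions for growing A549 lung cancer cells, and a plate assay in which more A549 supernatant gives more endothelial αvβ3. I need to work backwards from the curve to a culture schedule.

I must first fix a supernatant fraction that leaves the networks perfusable, and about one-third is the place to start. The plate assay tempts me towards half or two-thirds for extra binding sites. Those doses also drive persistent sprouting and dilation, with patchy flow and, at the top end, gels that come away from the walls. Without through-flow I have neither bubble delivery nor a shear axis.

My schedule will be as follows.

1. Ahead of seeding, I will culture roughly one million A549 cells in 20 mL for five days and clarify the supernatant.
2. The chips will spend their first 24 hours in complete endothelial medium. I will then drop supplemental VEGF and FGF from treated and control chips alike, to match the conditions under which one-third works.
3. From 48 hours, I will prepare 9 mL batches from 3 mL of supernatant and 6 mL of fresh medium containing the other supplements at 150% of normal.
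4. Every day I will rebuild a head of about 10 mm on the opposite side, targeting a few micrometres per second interstitially. Our millilitre reservoirs need new medium every 48 hours.
5. Near 168 hours, 70 kDa dextran must traverse each network before any beads or bubbles go in. Vessels should be tortuous and around one and a half times control width.
6. I will then estimate shear from bead speeds and diameters, and count attached bubbles per wall area in flowing segments.

I cannot assume A549 behaves like the single colorectal line behind this qualitative limit. A preliminary batch will therefore cover one-third, one-quarter and matched medium that has never seen cells. It will also compare withdrawal with uninterrupted VEGF and FGF, each with and without supernatant, because ordinary networks stay perfusable on full supplements in some labs. Partial fragmentation on day five will not change my dose, but detachment or failed dextran transit will.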